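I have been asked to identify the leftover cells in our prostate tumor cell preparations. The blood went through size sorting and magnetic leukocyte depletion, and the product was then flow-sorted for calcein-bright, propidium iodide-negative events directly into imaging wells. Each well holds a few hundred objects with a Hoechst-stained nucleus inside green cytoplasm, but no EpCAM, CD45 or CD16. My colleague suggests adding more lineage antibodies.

Would antibodies leave much unexplained? They can when the enriched product is full of bare nuclei, which pass size selection and have no surface antigens to deplete or stain. That would call for concanavalin A. But these objects were selected for retaining calcein and excluding propidium iodide, and each still shows cytoplasm. They are intact cells, so my colleague's plan fits. I will add glycophorin A for erythroblasts and CD41 for megakaryocytes, requiring continuous membrane staining and matching morphology for the latter. Anything still negative will stay unclassified.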